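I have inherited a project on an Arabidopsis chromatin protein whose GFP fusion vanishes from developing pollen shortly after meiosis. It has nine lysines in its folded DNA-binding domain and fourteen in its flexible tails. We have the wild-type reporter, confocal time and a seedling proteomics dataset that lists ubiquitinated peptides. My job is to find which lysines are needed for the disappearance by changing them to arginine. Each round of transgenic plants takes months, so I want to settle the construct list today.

The natural first move is to change every lysine in each region and subdivide whichever version persists. But what would I conclude if the nine-site mutant vanished on time? One substitution might protect the protein while the other eight cancel that protection, perhaps by loosening the fold and opening another route to destruction. Keeping the charge does not make arginine harmless. I could discard the right domain, and extra lines would only repeat the error. The evidence for such masking comes from one domain of one protein, with the mechanism unproven, but single mutants let me check it here.

I will therefore work in this order.

1. I will rank the lysines by the seedling ubiquitination data, which are useful despite the different tissue. Conservation and surface exposure are weaker fallbacks.
2. Most importantly, I will change the leading candidates individually and as one small set, touching the fold as little as possible. A candidate stays on my list even if a block containing it disappears. I will avoid add-backs to a lysine-free protein, which carry the same risk.
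3. I will use an inducible promoter, because a stabilized variant could abort the pollen I need to see.
4. I will compare brightness with wild type before clearance begins and in cells that normally keep the protein. Losing an already faint signal tells me little, though normal brightness does not rule out masking.
5. In each independent line, I will divide the number of fluorescent cells by all cells scored at the same stage. I will distrust signal confined to a few lines.
6. If the set persists, I will split it into the suspected site and all the rest. Persistence with only the former locates the effect. If every single fails, I will try small combinations for redundancy.
7. I will check localization and photobleaching recovery, in case the mutant simply grips chromatin harder.

That can identify a lysine required for removal. Calling it the ubiquitin acceptor in pollen will take direct biochemistry.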